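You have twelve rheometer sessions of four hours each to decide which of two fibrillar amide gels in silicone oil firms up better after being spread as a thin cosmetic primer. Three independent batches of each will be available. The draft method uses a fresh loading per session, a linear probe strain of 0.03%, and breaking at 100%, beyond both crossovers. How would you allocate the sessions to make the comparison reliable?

Model answer: Pseudoreplication is the familiar danger, but three independent batches per gel provide true replicates.

Before allocating anything, notice that every planned measurement uses one level of disturbance, and that it is lower than the level in use. Replication reduces scatter without correcting that mismatch. Recovery from modest yielding can be excellent, probably because surviving structure has only to rejoin, while recovery from extensive breakage requires rebuilding that may hardly occur.

Spreading a primer strains it far beyond 100%. Running every batch twice by the draft method could thus give precise overestimates for both gels, and perhaps favour the wrong one. Being beyond the crossover is no safeguard: with G″ above G′, a network need not have been destroyed, and a gel that heals almost wholly from 100% may barely heal from several hundred percent.

The sessions should therefore cover two gels, three batches and two amplitudes, 100% and 700%, the latter being a provisional upper limit. In each, record a stable baseline and run three cycles of 10 minutes' breaking and 50 minutes' recovery, leaving an hour for setup. If G′ is still rising, lengthen recovery for all runs. Use roughened plates and inspect the edge, since slip or ejection can distort the result. Report recovery relative to the first baseline at each amplitude, and decide chiefly on the six sessions at 700%.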